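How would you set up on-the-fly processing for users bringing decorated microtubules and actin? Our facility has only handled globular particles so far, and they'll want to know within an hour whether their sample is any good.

I'd use cryoSPARC Live, or your existing RELION pipeline, with one preset for microtubules and one for actin. Base the one-hour verdict on 2D classes, supported by layer lines, because a rushed helical reconstruction can look convincing with the wrong symmetry.

Keep your usual motion correction and CTF estimation, and collect 100 to 200 movies across several squares. The main change is picking. Send exported exposures to cryoSPARC's filament tracer, or use crYOLO in filament mode. For microtubules, start with a 300 to 400 Å diameter, 82 Å spacing and a 600 to 700 Å box. For actin, use 80 to 200 Å depending on the binder, 55 Å spacing and a 400 to 500 Å box. Bin to about 4 Å per pixel and run 30 to 50 classes once you have 5,000 to 10,000 segments.

On microtubules, a binder that sits rigidly once per dimer strengthens the 80 Å layer line relative to tubulin's 40 Å line. A motor that binds well but wobbles, as a mutant might, can give a weak line, so judge coverage from density outside the wall in the averages. Report substantial density with a weak 80 Å line as probably decorated but disordered, which may limit resolution, and suggest confirming binding by co-sedimentation in the same nucleotide and buffer.

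Actin binders usually share actin's symmetry and only change the intensities of existing lines, near 360, 59 and 51 Å, so look for extra density in the classes. Small or flexible binders can be invisible in 2D on either filament, so report those as inconclusive and follow up in 3D. Start actin at a 27.5 Å rise and a twist of minus 166.7 degrees, and sort microtubules by protofilament number first, leaving the seam for later. Use bare, low-pass filtered references so that extra density is credible.

Give users a page showing typical micrographs, usable segments per image, bundling, CTF fits and classes, with a recommendation to collect, try another grid or remake. Straight, separate filaments, visible decoration and CTF fits mostly better than 5 Å justify collecting.

Before launch, rehearse on EMPIAR data and collect bare microtubules and actin on your own microscope, plus microtubules saturated with wild-type kinesin. Having those beside a user's classes makes decoration much easier to judge.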